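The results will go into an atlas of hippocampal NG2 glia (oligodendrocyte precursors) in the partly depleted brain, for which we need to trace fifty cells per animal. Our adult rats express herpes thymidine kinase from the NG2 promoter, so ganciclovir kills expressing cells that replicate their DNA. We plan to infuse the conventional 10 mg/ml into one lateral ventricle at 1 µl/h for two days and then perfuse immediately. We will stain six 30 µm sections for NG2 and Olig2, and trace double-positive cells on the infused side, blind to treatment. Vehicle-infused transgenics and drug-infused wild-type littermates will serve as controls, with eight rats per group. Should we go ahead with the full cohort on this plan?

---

The pump delivers 10 µg of ganciclovir per hour from a solution of about 39 mM. Diluted into cerebrospinal fluid produced at roughly 150 µl per hour, that gives around 250 µM, whereas a few micromolar can kill cells expressing the kinase. The hippocampus borders the infused ventricle, so much of it could receive a saturating dose.

Concentrated ganciclovir sodium is alkaline, and the cannula causes injury, but dilution and the two control groups largely cover these effects. The NG2 promoter is also active in pericytes. These seldom divide and lack Olig2, so they should not be traced by mistake.

The harder question is how many precursors survive. Only a minority would normally enter S phase within two days, which suggests mild depletion. However, NG2 glia divide in response to injury and the loss of neighbours, so each death can recruit further cells into the vulnerable state, although results differ between laboratories on how much depletion follows. Phosphorylated ganciclovir can also damage mitochondrial DNA, which replicates in nondividing cells. The resting division rate therefore sets no safe ceiling on loss, and immediate perfusion allows no repopulation.

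Assuming a few hundred precursors per hippocampal section, six sections would normally contain around two thousand. Their arbors are wider than 30 µm, so perhaps only a tenth would be complete enough to trace usefully. That leaves about two hundred candidates, falling to one hundred at 50% depletion and twenty at 90%. Some of those would be dying, and the healthier ones could be concentrated where little drug penetrated. Neither control group would guard against this, since both retain their cells.

The full cohort should wait. Near-total local loss is a substantial risk, though far from certain, and would leave too few representative cells for the atlas. First run a few transgenic rats for two days at 10 mg/ml and at lower concentrations, such as 0.5 and 2 mg/ml, then adopt the dose that gives clear partial depletion with at least fifty traceable cells per animal.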